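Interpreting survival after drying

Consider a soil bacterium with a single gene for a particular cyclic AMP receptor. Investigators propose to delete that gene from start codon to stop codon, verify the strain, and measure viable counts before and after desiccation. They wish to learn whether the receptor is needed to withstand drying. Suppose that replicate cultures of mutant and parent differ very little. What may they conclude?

The inference depends on what the mutation leaves behind. When only a few pocket residues are replaced, good survival may reflect continued nucleotide binding, and loss of binding must be demonstrated before the site is judged minor. In this example the whole coding region is gone. No receptor is made, so residual binding cannot account for the result, and neither a binding assay nor a second pocket allele is required. The investigators should compare surviving fractions as usual and conclude that the receptor is largely dispensable under the drying conditions used.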